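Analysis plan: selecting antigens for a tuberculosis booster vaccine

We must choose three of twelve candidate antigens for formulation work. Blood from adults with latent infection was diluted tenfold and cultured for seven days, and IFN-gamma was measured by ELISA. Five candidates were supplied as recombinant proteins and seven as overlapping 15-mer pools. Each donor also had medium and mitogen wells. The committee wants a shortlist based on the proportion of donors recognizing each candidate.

The shortlist will wait until all twelve candidates have been tested as proteins. Peptide pools can yield little IFN-gamma in week-long whole blood, probably because blood proteases destroy them, so a combined ranking could reward format and eliminate good antigens.

1. We will first test a known antigen in both formats, overnight and for seven days, in sensitized and unexposed donors. The evidence is preliminary and laboratories disagree. Peptide responses appearing only overnight would suggest the artifact occurs here.
2. We will rerun the panel with proteins at 5 µg/mL in 1:10 blood, keeping endotoxin below about 0.1 EU/mL.
3. Controls will include medium, mitogen, a known protein antigen and an identically produced irrelevant protein.
4. We will subtract each donor's background, set positivity thresholds from unexposed donors, and rank candidates by responder proportion.

If proteins are unobtainable, we will compare all twelve as peptides by overnight ELISpot, noting that this favors circulating effector cells. No candidate will be dropped solely for a negative seven-day peptide result.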